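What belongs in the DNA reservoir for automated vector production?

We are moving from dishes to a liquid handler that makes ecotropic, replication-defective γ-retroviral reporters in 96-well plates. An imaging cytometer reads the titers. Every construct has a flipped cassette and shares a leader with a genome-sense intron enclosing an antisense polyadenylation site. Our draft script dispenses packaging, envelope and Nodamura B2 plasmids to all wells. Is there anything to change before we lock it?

Take B2 out of the reservoir. It helps when opposing transcripts anneal into double-stranded RNA, but your shared leader ends the antisense transcript before that happens. In that setting B2 can depress γ-retroviral output, and the robot would repeat the loss across every plate.

The evidence is sparse, so reserve at least three pairs of independent preparations for a pilot. Give one of each pair B2 and the other the same mass of empty plasmid. Have the software accept target wells under 20% positive and report (positive fraction × seeded cells) ÷ inoculum in mL.

Also disable any rule that rejects nonfluorescent producer wells. These constructs should stay nearly dark until spliced genomes reach the target cells.

For constructs that remain weak, examine the backbone for splice sites surrounding the packaging signal, since they may interfere with removal of the intron. Revalidate the script if you ever load VSV-G, because that envelope lets spliced progeny get back into producers, where they may restart double-stranded RNA formation.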